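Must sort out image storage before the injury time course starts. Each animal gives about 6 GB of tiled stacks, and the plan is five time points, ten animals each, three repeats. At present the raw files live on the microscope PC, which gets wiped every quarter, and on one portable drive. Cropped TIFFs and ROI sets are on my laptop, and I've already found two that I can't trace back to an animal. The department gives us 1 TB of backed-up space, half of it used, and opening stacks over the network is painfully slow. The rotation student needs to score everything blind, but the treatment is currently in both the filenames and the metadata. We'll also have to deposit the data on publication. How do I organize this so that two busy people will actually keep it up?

Give every animal a random ID, keep one untouched raw archive, and link everything through one spreadsheet. You'll generate about 900 GB with only 500 GB free, so request another 2 TB now. Meanwhile, two 4 TB drives kept in different places will do.

1. Assign IDs before imaging and type only those at the microscope, keeping treatment out of filenames and metadata.
2. Record one row per acquisition, with ID, date, repeat, time point and treatment. Keep this sheet backed up where the student can't see it.
3. End each session with a one-click copy to both storage locations, using something like FreeFileSync, set never to propagate deletions.
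4. Work from a local 2 TB SSD, leaving the network for overnight backups.
5. Crop with a Fiji macro that saves the ROI and retains the source filename, so everything stays traceable. Keep ROIs, macros and scores on department storage.
6. Give the student shuffled, freshly coded TIFFs without original metadata, since dates reveal time points. Check one for leftover slice labels and correct pixel size.
7. Plan on the BioImage Archive, which is free, and base your spreadsheet columns on its metadata requirements now.

Back up the existing raw files today, before the next wipe, and exclude the two orphan crops unless you can match them. Then run one animal through the whole process and simplify anything annoying.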